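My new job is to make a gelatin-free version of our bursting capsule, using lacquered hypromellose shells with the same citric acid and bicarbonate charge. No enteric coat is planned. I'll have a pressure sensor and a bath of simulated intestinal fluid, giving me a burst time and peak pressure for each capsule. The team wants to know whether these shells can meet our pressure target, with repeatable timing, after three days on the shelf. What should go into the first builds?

I mustn't dry all the acid by habit. In lacquered, non-enteric gelatin capsules, doing so delays bursting and removes more than half the pressure. Hypromellose may behave differently, but if it shares the problem, I could reject a good shell because of my powder preparation.

So I'll begin with dried-acid and undried-acid capsules made on the same day, and compare their times and pressures. The dried portion gets three nights at 55 °C under vacuum, then a week of desiccation. If it meets our target, I simply dry both acid and air.

If it falls short, I need to look at the outlet. In gelatin, weakening during the longer soak is the favored explanation, but failure under prolonged load remains possible. I'll soak empty, vented, non-enteric shells in simulated intestinal fluid with pancreatin at 37 °C, one group for each of the two burst times. Then I'll inflate both rapidly to failure at the same rate. Clearly weaker outlets after the longer soak would show that soaking contributes, and I'd try shielding them. If both stay strong, I'd suspect load and try reinforcement.

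For coatings, I'd borrow from what works in gelatin, treating it as a first attempt. Tecoflex replaces the lacquer by the powder, in six coats at 2.2% w/w and three at 7.5%. Three coats of 7% w/w Eudragit L100-55, around 13 mg, cover the body and outlet. A size 000 takes 191 mg of dried acid and 228 mg of bicarbonate. Testing starts with 30 minutes in simulated gastric fluid and no longer. In gelatin, covering plus wait gives two to three times the pressure, and Tecoflex only helps on top of that.

I'll assemble and foil-pouch at 15–19% relative humidity, store at room temperature without desiccant, and retest on day three. Undried acid in dry air is my fallback if the team relaxes the timing. Today I'll split the acid and dry only half.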